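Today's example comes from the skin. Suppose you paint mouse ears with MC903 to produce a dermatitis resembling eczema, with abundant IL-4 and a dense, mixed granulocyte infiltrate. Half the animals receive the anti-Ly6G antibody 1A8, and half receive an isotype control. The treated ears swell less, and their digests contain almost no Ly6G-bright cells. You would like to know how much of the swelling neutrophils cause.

Before answering, ask who else left the ear. In mouse lungs with type 2 inflammation, many eosinophils can carry Ly6G and disappear under 1A8. We cannot assume that skin behaves likewise, so we measure it. Stain eosinophils from inflamed ears that never saw 1A8, and judge their Ly6G against a fluorescence-minus-one control.

Now comes the step that matters most, which is counting eosinophils per ear in both groups. Find them by CD11b, Siglec-F and high side scatter. Keep Ly6G out of every gate, because the injected antibody hides it, and selecting negative cells discards the very eosinophils at risk. Percent loss is 100 × (1 − treated count / isotype count).

If eosinophils hold steady, your neutrophil interpretation has support. If they drop, run anti-CCR3 with its own isotype, confirming that it spares neutrophils and removes at least as many eosinophils. Unchanged swelling then points toward neutrophils. Reduced swelling means eosinophil loss could explain both results, and you would next try 1A8 in mice that lack eosinophils.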